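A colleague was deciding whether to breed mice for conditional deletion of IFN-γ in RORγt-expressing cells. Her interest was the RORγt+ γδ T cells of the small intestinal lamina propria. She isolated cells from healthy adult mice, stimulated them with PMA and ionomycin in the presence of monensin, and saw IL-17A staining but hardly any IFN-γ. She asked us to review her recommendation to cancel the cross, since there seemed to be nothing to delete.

Most people would first repeat the assay with IL-12, the classic IFN-γ inducer. That would still understate the case for breeding. PMA and ionomycin alone reveal almost no IFN-γ in this population, and IL-12 reveals fewer producers than IL-23, mainly by eliciting fewer cells that also make IL-17A. Her IL-17A signal establishes only that the cells were activated.

We recommended postponing the decision. She should incubate fresh cells with 40 ng/mL mouse IL-23 in complete medium for 3 hours at 37°C, without a transport inhibitor. She should then add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin) for another 3.5 hours. After staining, she should sum the IFN-γ+IL-17A+ and IFN-γ+IL-17A− percentages among live RORγt+ γδ T cells and subtract the monensin-only background.

If IFN-γ remains absent, she should check IL-23 activity and expression of Tbet, which the response requires. If it appears, her reason for cancelling falls away, although inducible capacity does not establish what the cells secrete in the animal.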